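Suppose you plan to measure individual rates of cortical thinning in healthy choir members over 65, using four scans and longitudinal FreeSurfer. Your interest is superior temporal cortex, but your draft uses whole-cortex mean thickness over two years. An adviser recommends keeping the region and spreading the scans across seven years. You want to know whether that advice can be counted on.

Does waiting longer work?

Yes. Average slope reliability rises from roughly 0.25 over two years to 0.7 or 0.8 over six to eight.

Would the whole-cortex mean spare you the wait?

No. Its change is about as reliable as a typical region's, or marginally better.

What should you do?

Calculate your region's reliability as S/(S + E/T), using slope variance S and rescan error variance E from comparable adults, both on a percentage scale. T totals the squared deviations of scan years from their mean. Adopt the seven-year regional design, and size the sample using that reliability.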